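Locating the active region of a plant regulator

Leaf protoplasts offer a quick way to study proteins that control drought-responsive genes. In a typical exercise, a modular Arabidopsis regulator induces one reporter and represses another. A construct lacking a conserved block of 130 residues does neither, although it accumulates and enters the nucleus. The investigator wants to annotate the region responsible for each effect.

The conserved block cannot yet be credited. A large deletion may silence an adjacent, intact element while leaving accumulation and nuclear import untouched.

Two construct series locate the activity. Nested truncations from both ends of one tagged isoform reveal whether a fragment works without the block. Contiguous deletions of 10 to 25 residues, spanning the block and both flanks, reveal what the full protein requires. Within each protoplast batch, retained activity equals (mutant − empty vector)/(wild type − empty vector).

A sensitive site inside the block supports the annotation. When the only sensitive site is in a flank, and a fragment containing that flank works alone, annotate the flank instead.

Sensitive sites, especially linkers, must then be replaced with scrambled or unrelated sequence of identical length. Assay both reporters, since a linker may provide spacing for induction yet specific residues for repression. Tolerance of replacement indicates a probable spacer for that activity.

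Propose partners only after these tests place the required segment within the smallest active fragment. Compact folds are better probed by surface substitutions.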